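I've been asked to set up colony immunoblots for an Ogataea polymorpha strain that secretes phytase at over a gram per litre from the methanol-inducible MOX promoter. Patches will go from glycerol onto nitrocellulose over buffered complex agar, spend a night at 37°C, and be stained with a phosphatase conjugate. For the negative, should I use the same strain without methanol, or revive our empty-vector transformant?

The first option is attractively matched, but it asks a system that has merely been turned down to stand for one that is missing. Whatever activity remains can look like full activity if the assay is generous enough. Iron-sulfur enzymes can fool people this way: remove one of three attachments for the metal cluster, rebuild it chemically, and the absorbance may be almost normal, probably because excess iron and sulfur fill the weakened site.

My assay is generous too, with a prolific strain, hours of protein capture and an amplified stain. A dark negative could have me throwing out a good antibody.

In Pichia on this kind of agar, a strong AOX1 secretor can stain as darkly without methanol as with 1%, probably through partial derepression and a saturated stain. Grading, at about 0.05–0.2%, is known only with weak secretion. That evidence is thin, and for Ogataea it's only grounds for suspicion.

So I'll revive the empty-vector strain as my negative. I'll patch both strains at 0 and 1%, incubate the methanol-free plates separately, wash off the cells and develop equally. If only the producer stains without methanol, I'll know that omission is no blank here either.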